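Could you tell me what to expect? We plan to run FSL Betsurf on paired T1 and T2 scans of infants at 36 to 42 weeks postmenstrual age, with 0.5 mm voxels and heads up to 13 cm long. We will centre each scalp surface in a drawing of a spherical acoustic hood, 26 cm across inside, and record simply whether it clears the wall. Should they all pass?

You are fitting one edge to two images of unequal clarity, and in such fits the vaguer image can draw the result off course. This probably explains why Betsurf outlines a newborn's scalp less accurately with T2 than without it. Expect patches that are wrong by a couple of millimetres, and occasionally by more than a centimetre. For a close-fitting device, I would start with T1 thresholding.

To change a pass into a fail, though, an error must be as large as the gap. Your longest head leaves about 6.5 cm at each end, several times even those occasional errors. Every head should clear the wall, whichever way its outline strays. Run Betsurf on both images as planned.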